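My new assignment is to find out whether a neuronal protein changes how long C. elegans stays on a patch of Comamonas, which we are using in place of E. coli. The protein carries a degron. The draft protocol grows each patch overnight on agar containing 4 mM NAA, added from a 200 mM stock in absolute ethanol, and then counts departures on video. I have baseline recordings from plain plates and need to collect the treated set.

The patch has to grow on 4 mM free acid plus 2% ethanol (100% × 4/200), while the baseline patches faced neither. Worms leave sparse food more readily, so that alone could alter departures.

With E. coli at this dose, NAA from ethanol is no cure for the poor growth seen on IAA. Both fall behind water-dissolved K-NAA, although that potassium salt supplies the same active ion as NAA. Support for this is slim, and Comamonas may respond differently. I will spot one culture onto plain, ethanol-only, IAA, NAA, K-NAA and K-NAA-plus-ethanol agar, matching ethanol wherever it is present. That lets me separate solvent from chemical form. If patches differ, I will apply equal amounts of concentrated cells.

Next I will film a pilot on both K-NAA and IAA, each with its solvent control and untagged animals, beginning at 1 mM and confirming protein loss in the neurons. A healthy patch does not tell me which compound will reveal the behavior. Their phenotypes can diverge, with no dependable favorite, so I need both before reporting little or no change.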